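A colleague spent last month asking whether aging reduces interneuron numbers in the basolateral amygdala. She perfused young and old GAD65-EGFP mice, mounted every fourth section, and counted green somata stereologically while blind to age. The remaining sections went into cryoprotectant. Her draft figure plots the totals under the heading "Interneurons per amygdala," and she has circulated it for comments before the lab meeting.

The sampling is sound, but the heading assumes that every green soma is inhibitory. That expectation comes from cortex and hippocampus. In the basolateral amygdala, principal neurons seem to account for about a third of this line's labeled cells. Her totals are probably inflated, and an age difference could arise in either class.

She should stain the stored sections for CaMKII alongside interneuron markers, using several mice of each age. Interneuron markers alone would conceal the error, since principal neurons would pass as interneurons of unknown subtype. For each mouse, she should divide CaMKII-positive green cells by all green cells examined. She should then recount, scoring each soma as a confirmed interneuron, a principal neuron or unresolved. Discarding large somata is no substitute, because CCK basket cells are large too.

The revised figure should show all three categories, with the age comparison run both with and without unresolved cells. She should not simply subtract a third, as that estimate has only modest immunostaining support. In situ hybridization for Slc17a7 and Gad1 would check her own value.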